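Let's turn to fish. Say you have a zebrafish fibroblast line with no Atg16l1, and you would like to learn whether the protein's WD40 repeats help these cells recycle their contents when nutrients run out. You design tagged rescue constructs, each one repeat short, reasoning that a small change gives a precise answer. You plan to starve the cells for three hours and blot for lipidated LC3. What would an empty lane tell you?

It would tell you that the construct fails, but not that the missing repeat is required. In human HeLa knockouts carrying tagged ATG16L1, deleting one repeat essentially abolishes canonical lipidation, yet deleting the whole domain permits it. The repeats close into a single propeller, and a partial one may misfold or block a partner. Whole-domain deletion has its own cost in those cells: induction comes hours late, and basal protein degradation falls to roughly the knockout level. For fish, assume neither outcome.

First, build stable lines with each repeat deletion, the whole-domain deletion and full-length protein. Keep parental and knockout cells beside them.

Second, because results differ even between labs, check your own lines. Blot Atg16l1 and LC3-II after 0, 1 and 6 hours of starvation, with and without bafilomycin.

Third, follow the response, starting from the conditions used for human cells. Blot LC3-II and p62 at 0, 1, 3, 6, 9 and 12 hours in EBSS, or at 0, 1, 3, 6, 12 and 24 hours in 1 μM Torin1. For basal flux, give fed cells 0.5 μM bafilomycin for 3 hours.

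Fourth, measure resting turnover, since a cell can respond to a stimulus and still degrade little without one. Deplete methionine for 30 minutes. Label for 18 hours with 50 μM azidohomoalanine in methionine-free medium with 10% dialyzed FBS. Chase in 10× methionine for 2 hours and then 12 more. Fix, permeabilize and click-label with 50 μM TAMRA alkyne for 2 hours. Compare untreated lines by flow cytometry in three independent experiments. More retained label means less degradation.

Now return to your empty lane. If the domain-free protein supports lipidation at any point, don't call that repeat required. Answer your recycling question by comparing the domain-free and full-length lines for both speed of induction and resting turnover.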